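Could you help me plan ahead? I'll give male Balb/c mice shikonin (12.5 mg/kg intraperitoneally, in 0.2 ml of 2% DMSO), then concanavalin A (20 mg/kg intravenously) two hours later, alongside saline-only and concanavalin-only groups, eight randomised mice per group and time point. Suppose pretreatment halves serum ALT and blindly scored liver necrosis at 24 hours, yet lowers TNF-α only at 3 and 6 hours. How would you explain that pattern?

I would start with how quickly each readout changes. After concanavalin A, serum TNF-α peaks within roughly one to three hours and clears with a half-life of minutes to tens of minutes, so it approaches baseline once production subsides. Hepatocyte death develops over roughly 6 to 24 hours, ALT persists for many hours, and necrosis remains visible for days. By 24 hours there is little TNF-α left to suppress, while the injury measures still record what happened earlier.

One possible confounder is that only the shikonin mice receive DMSO. The dose is 4 µl per mouse, or roughly 0.2 ml/kg. DMSO's effects on inflammatory liver injury generally involve doses of around a millilitre per kilogram or more, and overt toxicity takes more still. Solvent injury would also work against the protection you see, while solvent protection large enough to halve necrosis is unlikely at this dose. Giving the controls the same vehicle is a cheap refinement, but I would not expect it to change the result.

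You might also wonder whether shikonin simply runs out. Each mouse receives roughly 0.3 mg, and exposure may well have fallen by the next day. However, it only needs to cover the initiating burst, and the lower TNF-α at 3 and 6 hours shows an effect five to eight hours after dosing. If that burst had merely been postponed, you would expect later TNF-α to exceed the concanavalin-only values rather than converge with them.

I would read the pattern as real protection at 24 hours, consistent with shikonin blunting the early cytokine response that drives later necrosis. The TNF-α difference disappears because levels in the concanavalin-only mice also fall. This does not establish TNF-α as the sole mediator, since reduced T-cell, NKT-cell or macrophage activation could lower it together with IFN-γ and other contributors.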